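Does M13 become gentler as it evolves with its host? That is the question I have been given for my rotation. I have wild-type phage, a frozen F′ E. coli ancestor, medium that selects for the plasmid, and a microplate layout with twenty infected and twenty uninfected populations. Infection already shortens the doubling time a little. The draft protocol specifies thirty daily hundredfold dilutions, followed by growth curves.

Healthy growth on day thirty could mean a gentle phage or no phage at all. With dilution alone, I should expect that most populations may lose M13, despite its early benefit. Imperfect inheritance is the likely reason, though resistance has not been ruled out.

The main change I need is a daily supply of susceptible cells. Each evening I will start the ancestor from frozen stock, and each morning I will dilute it a hundredfold. New wells will receive 2 µl of that, 2 µl of the preceding culture and 196 µl of medium. Newcomers then make up about 1% of the inoculum, provided I correct for any density difference. Adding half would swamp host evolution. Even 1% brings gene flow and horizontal transmission, so I will report it and treat controls identically.

At every fifth passage, including the last, I will test all forty filtrates on soft agar seeded with ancestor and follow negatives with PCR. Finally, I will infect the ancestor with evolved phage, since a phage tolerated by its own hosts may still harm it.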